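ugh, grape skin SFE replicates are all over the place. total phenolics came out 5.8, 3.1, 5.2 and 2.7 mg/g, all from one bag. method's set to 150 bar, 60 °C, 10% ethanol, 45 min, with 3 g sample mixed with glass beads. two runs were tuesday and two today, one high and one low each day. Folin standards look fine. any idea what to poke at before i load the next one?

Check ethanol delivery first, especially if the low run came first each day, which would fit a pump starting with air in it. Prime it, confirm delivery at pressure by weighing the reservoir, and equilibrate the lines for ten minutes.

Meanwhile, mix and re-assay all four extracts together, corrected to the same volume. If the gap disappears, it was dilution or settling, which good standards won't catch.

Next, rinse the restrictor and outlet with ethanol and assay that. If it's rich, extract is hanging up and carrying over, so pool a rinse with every run.

If those pass, suspect stray seeds or channeling. Remove seeds, grind and mix 30 g, and pack each bed identically. Extracting any saved beds with 50% ethanol helps too, as poorly extracted ones should retain more.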